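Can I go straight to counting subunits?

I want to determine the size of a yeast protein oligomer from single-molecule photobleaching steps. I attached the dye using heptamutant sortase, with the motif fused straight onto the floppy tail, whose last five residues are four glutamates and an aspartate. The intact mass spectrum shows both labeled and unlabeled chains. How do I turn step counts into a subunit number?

Mixed spectra arise when ligation leaves chains unreacted, and those dark subunits will make you undercount. Your acidic residues are a likely cause, because such clusters can slow sortase even in floppy tails. Reclone with one glycine just before the motif and try four hours at room temperature. A ten-residue glycine-serine spacer can shorten that to around 30 minutes, but alters the tail more. Few proteins support these timings, and scarce dye peptide may react more slowly, so confirm nearly complete labeling by mass spectrometry before counting steps.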